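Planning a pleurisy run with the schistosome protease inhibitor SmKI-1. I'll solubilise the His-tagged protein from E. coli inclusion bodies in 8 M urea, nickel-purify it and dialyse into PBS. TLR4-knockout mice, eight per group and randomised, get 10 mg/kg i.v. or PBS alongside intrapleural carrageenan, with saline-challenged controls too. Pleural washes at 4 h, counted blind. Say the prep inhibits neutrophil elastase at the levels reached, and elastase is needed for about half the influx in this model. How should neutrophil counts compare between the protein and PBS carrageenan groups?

You'd expect fewer neutrophils with the protein. If elastase accounts for half the influx and is well inhibited, the rise above saline controls should be roughly halved.

A generally toxic prep could also lower counts, but it would have to kill or disable a large share of the neutrophils, or make the mice acutely ill, within four hours. Your dose is about 0.2 mg per mouse, giving very roughly 0.2 mg/mL in plasma at the peak, a small addition to the protein already there. A small Kunitz-type inhibitor has no obvious way to lyse cells at that level, and thorough dialysis reduces the urea and imidazole to trivial amounts. Endotoxin, the usual troublemaker in an E. coli prep, has little effect in mice lacking TLR4. Nothing here makes toxicity a likely contributor.

So the straightforward prediction holds. Expect the treated carrageenan group to have about half the neutrophils of the PBS carrageenan group, somewhat more if inhibition is incomplete, and still clearly more than the saline-challenged mice.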